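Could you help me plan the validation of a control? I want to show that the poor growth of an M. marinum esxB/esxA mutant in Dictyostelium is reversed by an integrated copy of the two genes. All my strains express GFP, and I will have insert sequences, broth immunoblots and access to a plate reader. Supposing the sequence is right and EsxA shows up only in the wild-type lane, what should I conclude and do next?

A quick verdict of "complementation failed" would treat a protein measurement as a growth result. Such strains can reach roughly wild-type growth in amoebae without a visible EsxA band.

Confirm the background genotype and normal broth growth, then infect with the complement, its deletion parent and wild type at similar starting loads. Bacteria outside the cells fluoresce too, so wash them away and hold them back with 5 µg/mL streptomycin and 5 U/mL penicillin. Read GFP for 72 hours at 25°C and compare fold changes across independent experiments.

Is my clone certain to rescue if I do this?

No. The evidence is narrow, and the share of bandless clones that rescue is unknown. The infection tells you whether yours does. If growth falls short, low expression is still a candidate cause. Recheck the construct and examine the envelope lipid PDIM by thin-layer chromatography, then try another clone or construct if both are sound.

If it consistently exceeds the parent and nears wild type, adopt it as your growth control and report the blot as a separate finding.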